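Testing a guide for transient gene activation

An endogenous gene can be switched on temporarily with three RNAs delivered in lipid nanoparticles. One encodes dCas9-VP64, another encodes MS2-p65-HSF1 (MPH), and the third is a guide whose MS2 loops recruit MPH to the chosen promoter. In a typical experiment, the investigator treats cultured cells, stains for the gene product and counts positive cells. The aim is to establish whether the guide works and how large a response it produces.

The proportions of the RNAs must be established before the guide can be judged. Comparable masses seem natural, but they can supply over a hundred times the MPH required. At such levels MPH may activate a promoter with no targeting guide present. One unproven explanation is that spare activator acts freely after the guide's loops are occupied. A strong signal in healthy cells is therefore inconclusive unless a matched scrambled control accompanies it.

Begin with dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. For a total mass T, the amounts are 0.443T, 0.0035T and 0.554T. A suitable first dose for 100,000 cells is 80 ng, 0.6 ng and 100 ng.

Next, formulate each RNA individually so that MPH can change while the others remain fixed. Cover roughly 100 ng to 0.1 ng, and include wells without MPH. The range must be wide because a severalfold cut from equal masses still leaves a large surplus. Diluting the complete mixture merely preserves the imbalance.

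At every point, compare a targeting guide, ideally one known to work, with a scrambled guide bearing MS2 loops. Neither untreated cells nor reporter particles can substitute, as neither contains MPH. Then calculate:

Specific activation = % positive with targeting guide − % positive with scrambled guide.

Select the smallest MPH dose that brings this value close to its maximum while leaving the scrambled control near the untreated baseline. A real response may involve only a minority of cells and can take several days in resting primary cells.

Finally, co-encapsulate at the selected ratio and titrate total RNA, retaining the scrambled control. If background returns, decrease MPH first and deliver it alone to identify the cause.

Support for the starting ratio is limited, and promoters unresponsive to NF-κB may show less background. Repeat the titration for each promoter, cell type and formulation. The ratio does not transfer to plasmid or viral expression.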